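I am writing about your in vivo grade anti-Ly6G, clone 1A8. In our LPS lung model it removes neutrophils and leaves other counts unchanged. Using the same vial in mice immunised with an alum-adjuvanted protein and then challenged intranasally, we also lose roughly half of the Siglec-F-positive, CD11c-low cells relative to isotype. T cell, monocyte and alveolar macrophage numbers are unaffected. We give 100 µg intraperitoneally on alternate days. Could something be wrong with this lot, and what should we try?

The lot is probably fine, given your LPS results. Most likely, 1A8 is depleting eosinophils, some of which express Ly6G during allergic inflammation. Alternatively, your gate may include Siglec-F-positive neutrophils, or neutrophil loss may be reducing eosinophil recruitment.

Stain challenged, undepleted mice for Ly6G, Siglec-F and CCR3, with a Ly6G fluorescence-minus-one control, since injected 1A8 masks the epitope. Then sort the Ly6G and Siglec-F double positives for cytospins. Eosinophil morphology supports direct depletion, neutrophils mean the gate needs CCR3, and finding few double positives suggests reduced recruitment.

For direct depletion, try 25 and 50 µg, starting one day before challenge, and count both populations, as neutrophils may escape and eosinophils may still fall. If no dose separates them, or recruitment is responsible, compare with a CXCR2 antagonist or neutropenic Mrp8-Cre Mcl1-floxed mice.

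Before crediting neutrophils with any effect, add an anti-CCR3 arm with its own isotype, checking that it spares neutrophils and removes at least as many eosinophils. If it reproduces the effect, eosinophil loss could explain your result.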